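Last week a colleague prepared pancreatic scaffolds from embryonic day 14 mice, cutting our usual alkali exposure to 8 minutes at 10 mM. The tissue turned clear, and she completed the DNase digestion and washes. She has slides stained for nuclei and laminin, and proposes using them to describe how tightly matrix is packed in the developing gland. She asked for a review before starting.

These slides cannot establish native packing. Embryonic pancreatic matrix collapses on losing its cells, even after so short an exposure, and laminin remains detectable regardless. Dense packing could simply reflect the preparation.

She should repeat it with new tissue, stabilizing the matrix while cells still fill it. The first bath should be freshly mixed 5 mM EDC hydrochloride, a carbodiimide crosslinker, in 0.1 M MES at pH 4.7, for 5 minutes at room temperature. Tris and EDTA interfere. Treating her existing scaffolds would only set their collapsed shape.

The remaining sequence is two 15-minute acetone baths, her alkali step until clear, and half an hour with about 500 U of DNase I at 37°C. All four treatments need agitation and ultrapure water rinses. Three days in PBS with penicillin and streptomycin and 4 hours in medium follow.

She should then compare both preparations with native glands for open spaces and uninterrupted basement membranes, and confirm removal of nuclei, cytoplasm and E-cadherin. Evidence for preservation is qualitative, so packing measurements need checking against native tissue.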